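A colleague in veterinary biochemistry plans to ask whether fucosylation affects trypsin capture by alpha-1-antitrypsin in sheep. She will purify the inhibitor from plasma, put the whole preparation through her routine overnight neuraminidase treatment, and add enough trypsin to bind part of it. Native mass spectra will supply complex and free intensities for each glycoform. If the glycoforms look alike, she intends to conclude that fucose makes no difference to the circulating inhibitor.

The plan cannot support that conclusion without untreated protein. With human M1V alpha-1-antitrypsin and elastase, the monofucosylated form yields relatively more complex, yet the difference vanishes after neuraminidase, with the fucose still in place. Whether sheep inhibitor does this with trypsin needs checking. It is not inevitable, since desialylated alpha-1-antichymotrypsin still shows fucose effects with chymotrypsin.

She should reserve an aliquot before digestion, transfer both preparations into 200 mM ammonium acetate, and add identical substoichiometric amounts of trypsin. Keeping any sequence variants apart, she should select peaks whose compositions differ by just one fucose, 146 Da. For each peak she divides complex intensity by free intensity. The monofucosylated result divided by the non-fucosylated result is F, and a value above one means relatively more complex with fucose. It is an intensity comparison and does not give a binding constant.

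Independent repeats will show the scatter. If untreated spectra cannot be resolved, she should confine her claims to desialylated inhibitor. If they can, and F changes beyond scatter on digestion, she should report the untreated value for the circulating protein.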